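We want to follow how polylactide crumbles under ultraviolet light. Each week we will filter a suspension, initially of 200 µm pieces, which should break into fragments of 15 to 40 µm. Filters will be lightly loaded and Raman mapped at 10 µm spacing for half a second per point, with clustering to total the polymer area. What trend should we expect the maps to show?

Possibly a much smaller rise than the true one, even if all the plastic is still there. Your treatment changes the proportion of edge to interior, while your measurement keeps only places that respond clearly. Since edges tend to respond poorly, dividing the same material into smaller pieces hides more of it.

The starting pieces should retain large, well-assigned centres. Later fragments will be mostly rim, and some may not register at all. Breakage ought to increase number and projected area, but the maps could understate that rise, and you might conclude that crumbling was slow or that some polymer had dissolved.

Rapid mapping tends to miss particles and, above all, area, so build your time course on darkfield images. Validate the local thresholds against hand-marked fields containing both large and small pieces. Confirm each particle with about 20 s of signal near its centre, then total the confirmed counts and optical areas. Published experience is mixed, so check your own maps at an early and a late week, dividing mapped area by confirmed optical area each time.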